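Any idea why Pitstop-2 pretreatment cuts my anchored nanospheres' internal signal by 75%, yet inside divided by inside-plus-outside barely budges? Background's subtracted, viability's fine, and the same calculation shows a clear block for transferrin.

Most likely, Pitstop-2 is reducing how many nanospheres are anchored. If inside falls 75% and the ratio holds, outside has fallen about 75% too, so lost binding could explain the drop. Transferrin shows the drug works, but the nanospheres' route remains open.

The drug could be interfering with anchoring, or pretreatment could be depleting the anchor's surface target. Compare binding at 4°C for 30 minutes after drug or matched DMSO, with identical serum conditions. If binding is equal, check for detachment during warming, then for quenching by mixing drug and particles without cells.

Uptake needn't be proportional to binding, so titrate particles on DMSO-treated cells and plot inside against outside. If Pitstop-2 cells fall below that curve, entry is probably impaired too.

Next time, anchor in the cold, wash, add Pitstop-2 and then warm, normalising to the signal bound at time zero. Run transferrin on the same schedule, and confirm with clathrin or AP-2 knockdown.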